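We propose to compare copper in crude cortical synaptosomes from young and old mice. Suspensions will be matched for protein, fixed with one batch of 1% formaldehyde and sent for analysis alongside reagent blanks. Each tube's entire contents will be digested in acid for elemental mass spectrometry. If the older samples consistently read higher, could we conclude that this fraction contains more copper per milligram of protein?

Unequal loading is the obvious objection, but matching protein beforehand answers it. A subtler issue is that a native property is being measured after preservation, which can displace material. Embedding muscle in resin, for instance, can shrink the filament spacing measured by X-rays.

Your samples may well be rearranged too. Formaldehyde clumps suspended synaptosomes even with brief, cold treatment and a glycine quench, inflating apparent sizes and risking false pairs. That is why imaging single terminals calls for the crosslinker EGS and capture on positively charged glass.

You, however, will digest everything in the tube, and clumped particles contribute the same copper as separate ones. A higher blank-corrected reading would support your conclusion about the fraction. Keep the formaldehyde and proceed as written.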